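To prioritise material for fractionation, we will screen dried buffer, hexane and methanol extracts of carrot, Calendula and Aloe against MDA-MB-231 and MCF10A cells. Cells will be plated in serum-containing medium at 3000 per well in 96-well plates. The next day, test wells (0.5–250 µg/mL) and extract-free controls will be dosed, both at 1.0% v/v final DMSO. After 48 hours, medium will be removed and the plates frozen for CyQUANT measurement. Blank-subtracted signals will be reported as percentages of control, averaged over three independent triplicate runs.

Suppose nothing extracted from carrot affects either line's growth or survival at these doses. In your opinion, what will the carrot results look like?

If this screen wrongly flagged carrot while the controls looked fine, one suspect would be the DMSO, since 1% can slow growth over 48 hours, and perhaps unequally in the two lines. However, your controls receive the same concentration, so that effect divides out within each line. It would have to leave too few cells to measure reliably, which is unlikely at this exposure.

What extract-free controls cannot see is material carried from the extract into the fluorescence reading. Carotenoids in the hexane extract absorb near CyQUANT's excitation wavelength and could mimic cell loss. But the top dose supplies only about 25 µg of crude extract per 100 µL, pigment is a small part of that, and you remove the medium before adding dye. With a few percent left behind, I would roughly estimate a signal loss of a few percent. A convincing false hit would require much of the pigment to remain, probably as an orange deposit.

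Plant nucleic acids in the buffer extract could push the signal upwards. After medium removal, though, they would probably amount to a few nanograms at most, against roughly 50 to 100 ng of cellular DNA.

I would therefore expect all three carrot extracts to give essentially flat curves near 100% of control in both lines, from 0.5 to 250 µg/mL, with ordinary scatter. There should be no measurable IC50 or selectivity for MDA-MB-231, and carrot would not be prioritised for fractionation.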